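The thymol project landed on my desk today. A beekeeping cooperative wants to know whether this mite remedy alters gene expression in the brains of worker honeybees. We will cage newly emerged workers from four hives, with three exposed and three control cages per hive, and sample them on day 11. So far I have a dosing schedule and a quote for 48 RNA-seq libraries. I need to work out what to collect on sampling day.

Taking two heads per cage is tempting, but equal age will not give me equal maturity. Some caged workers turn forager-like by day 8, anywhere from none to over half of a cage. That involves hundreds of brain genes, so an uneven draw could pass for a thymol response. I need each bee's state before ordering libraries.

I will randomly take ten bees per cage, plus nurses with pollen-filled guts and returning pollen foragers from our hives. I will weigh bodies and guts, and score hypopharyngeal glands blind during brain dissection, from 1 (degenerated) to 5 (fully developed). Each gutted thorax and abdomen goes to −80°C, neither washed nor homogenized.

Next come the cuticular hydrocarbons. I will extract each carcass in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry with treatments balanced across runs. I will drop failed extractions, non-hydrocarbons, compounds always below 0.1%, and those found in under half the samples of every treatment. Each peak area then gets divided by total hydrocarbon area.

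Ward clustering on Euclidean distances will give me groups, which the hive references will label. I should see separation in a Bray–Curtis ordination, and lower average weights and gland scores among forager-like bees. Intermediates can have their own class.

After tabulating state by cage and treatment, I will test whether thymol shifts it, using a binomial mixed model on all sampled cage bees, with cage nested in colony as random effects. If so, matching would erase part of the answer, and I will select randomly and report adjusted and unadjusted results. Otherwise my rule, fixed today, is to balance states, or use only the commoner one if the other is scarce.

Finally, I will fit expression ~ treatment + state + batch with those random effects, and test the overlap of thymol and state genes hypergeometrically. The gain from adjusting is inferred, so I will also see what changes without the state term.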